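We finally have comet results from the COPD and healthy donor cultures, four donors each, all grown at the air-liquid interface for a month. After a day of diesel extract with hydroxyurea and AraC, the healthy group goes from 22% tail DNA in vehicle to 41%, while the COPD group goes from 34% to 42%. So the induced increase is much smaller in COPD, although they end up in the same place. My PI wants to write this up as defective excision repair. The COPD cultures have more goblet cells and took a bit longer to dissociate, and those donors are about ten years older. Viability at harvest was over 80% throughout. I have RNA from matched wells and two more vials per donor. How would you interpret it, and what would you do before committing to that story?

I'd read this as higher background damage in the COPD cultures, with the smaller diesel response still unexplained. Reduced incision would give fewer breaks under HU/AraC, so your PI's idea is possible, but the difference between increases of 19 and 8 points comes almost entirely from the vehicle values.

That background could reflect longer dissociation, sensitivity to the blockers, or real oxidative stress from disease or age. Good viability excludes none of these. Extra mucus or weaker metabolic activation could also mean fewer adducts to repair. And while 42% is below the assay's usual saturation, blocker-dependent breaks might plateau there.

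First, plot each donor against age and dissociation time, and use the RNA to measure CYP1A1 and CYP1B1 induction. Weaker induction in COPD would favour delivery or activation. XPC, XPA and ERCC1 are worth adding, although expression won't establish function.

Then thaw one vial per donor, keeping the other in reserve. The usual 1 mM HU and 10 µM AraC can raise background in differentiated bronchial cultures, so if you used that, titrate down around 0.25 mM and 2.5 µM. The best level may vary by donor, so check in both groups that vehicle damage falls and benzo[a]pyrene still responds. Wash off mucus, match dissociation times, and run vehicle and diesel with and without blockers. The most telling addition is a UVC dose series on dissociated cells, roughly 1 to 10 J/m², followed by an hour with and without blockers, which bypasses mucus and metabolism.

If COPD cells accumulate fewer blocker-dependent breaks, confirm slower photoproduct removal by immunoassay before claiming defective repair. Otherwise, report elevated background and a smaller diesel increment, with four donors per group.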